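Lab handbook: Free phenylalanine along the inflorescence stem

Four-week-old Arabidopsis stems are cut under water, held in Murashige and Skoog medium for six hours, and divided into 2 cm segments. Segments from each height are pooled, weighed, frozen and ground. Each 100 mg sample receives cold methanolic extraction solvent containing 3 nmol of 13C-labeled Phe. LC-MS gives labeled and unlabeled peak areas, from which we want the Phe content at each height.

Most people would begin with one calibration curve and the same expected labeled signal at every height, and that is correct here. The expectation fails when living stems drink labeled Phe through the cut, since the lignifying base appears to capture it and upper segments hold roughly 20–30 times less. In this procedure the label arrives in the extraction solvent, so each sample receives a known amount without passing through the stem.

1. Add the same volume of spiked solvent to every tube, because the calculation depends on knowing the amount of internal standard.
2. Prepare one calibration series covering about 5–150 nmol/g. Native Phe generally runs to tens of nmol/g and is fairly uniform along the stem.
3. Convert each unlabeled-to-labeled area ratio to a mole ratio using the curve. Using ratios corrects for losses that both forms share.
4. Multiply by 3 nmol and divide by fresh weight in grams, so that heights can be compared.
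5. Investigate any weak labeled peak as a pipetting, recovery or ion suppression problem, because all tubes started with equal label.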